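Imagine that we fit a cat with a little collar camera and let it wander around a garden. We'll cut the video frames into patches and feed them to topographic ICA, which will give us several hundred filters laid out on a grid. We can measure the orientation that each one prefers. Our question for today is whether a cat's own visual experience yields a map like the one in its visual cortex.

Every unit has two addresses, its place on the grid and the place in the image where it looks. Order in one doesn't guarantee order in the other. In standard topographic ICA, domains are plain at the first address and gone at the second. We know that for one collection of natural images, and should anticipate it for our footage.

So draw the second picture before you say "cat cortex." Fit Gabors, throw out any with normalized mean absolute error beyond 12.5%, and put each remaining unit at its fitted center. Color it on a wheel that repeats every 180°. Don't smooth, or you may manufacture patches.

Now hold the dots still, shuffle their colors many times, and ask whether the original neighbors were more alike. Try that also on made-up domains with our sampling density and catlike size and scatter.

Would confetti kill the model? Not alone, because it's unsettled whether real cortex keeps its domains here. If the made-up domains barely beat shuffling, we suspend judgment. If they clearly win, we move on to spacing and pinwheels only when our model clusters about as well.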